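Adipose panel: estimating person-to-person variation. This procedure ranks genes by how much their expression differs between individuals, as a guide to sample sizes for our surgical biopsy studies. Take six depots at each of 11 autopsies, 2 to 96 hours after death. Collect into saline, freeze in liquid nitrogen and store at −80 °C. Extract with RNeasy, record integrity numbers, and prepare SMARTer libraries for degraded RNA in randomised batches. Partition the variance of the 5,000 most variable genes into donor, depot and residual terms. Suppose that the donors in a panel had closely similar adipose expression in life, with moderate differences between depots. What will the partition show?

The donor term collects everything shared by one person's six samples that differs from other people's samples. That includes expression in life, but also the terminal illness, body cooling and delay before autopsy. Since the donors are assumed to have been similar in life, the question is whether these other influences can rival moderate depot differences.

A range of 2 to 96 hours makes that likely. Cells initially mount hypoxic and stress responses, after which transcripts decay at different rates and cell populations deteriorate unequally. Across four days, many relative abundances can plausibly shift severalfold. All six depots share the delay, so much of this change is assigned to donor. Differences in cooling or autolysis between sites will add to the residual. Selecting the 5,000 most variable genes further enriches for the affected transcripts.

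The laboratory precautions do not remove this effect. Randomisation keeps library batch from tracking donor, but the delay is already fixed at collection. SMARTer chemistry recovers fragmented RNA without restoring the original abundances, and integrity numbers mainly describe ribosomal RNA, so they capture only part of the change. Brief handling in saline should be minor by comparison.

The partition will most likely show a substantial donor component, quite possibly exceeding the depot component, despite the similarity in life. Depot markers should remain detectable, but the top of the donor ranking will be enriched for genes sensitive to decay and terminal stress. Used for surgical biopsies, it would prioritise the wrong genes and tend to overstate the sample sizes they need. Plotting donor effects against delay, integrity and gene-body coverage would help expose the problem, although 11 donors allow only crude adjustment. Sample sizes should instead be based on promptly frozen surgical tissue, or on autopsy estimates validated against it.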